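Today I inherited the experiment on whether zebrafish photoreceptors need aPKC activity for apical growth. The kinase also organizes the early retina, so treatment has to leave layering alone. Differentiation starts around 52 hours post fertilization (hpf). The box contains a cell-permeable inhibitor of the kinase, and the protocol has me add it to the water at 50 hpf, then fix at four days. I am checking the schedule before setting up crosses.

Is two hours enough notice? If I were uncaging a translation-blocking morpholino, I would move to about 30 hpf, since the kinase already made would need time to disappear and the whole delay can approach a day. But this compound acts on the existing enzyme, so I have no decay to wait for. Dosing a day earlier would only endanger layering.

I'll keep 50 hpf, run vehicle-treated siblings alongside, and compare apical fractions and photoreceptor counts at four days as planned.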